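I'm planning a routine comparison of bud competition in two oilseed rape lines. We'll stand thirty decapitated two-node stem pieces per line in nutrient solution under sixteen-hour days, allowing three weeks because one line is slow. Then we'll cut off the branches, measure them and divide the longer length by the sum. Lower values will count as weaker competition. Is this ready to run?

What catches my eye is the three-week gap between the trigger and the only observation. Restraint can wear off, and whatever was held back then makes up the distance. Silenced yeast DNA, for example, strongly resists an introduced polymerase for a couple of hours, yet seems barely protected after prolonged exposure.

Your restrained party is the losing bud. If the winner stops elongating, the loser may catch up, lowering the ratio and making a strongly competing line look permissive. This happens in certain Arabidopsis genotypes. In rape it is only a suspicion, but extra time doesn't guarantee that your lines finish at matching stages.

Two substantial branches can't establish weak competition unless they grew during the same period, so make one change before starting. Measure both buds daily while they are still attached. Plot their lengths against time, and see whether the second starts only as the first slows. Plot the ratio too, since catch-up should show as a rise and then a fall. If neither line shows a handover, keep your final ratio. Otherwise, compare how often each line grows its branches together, singly or in succession.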